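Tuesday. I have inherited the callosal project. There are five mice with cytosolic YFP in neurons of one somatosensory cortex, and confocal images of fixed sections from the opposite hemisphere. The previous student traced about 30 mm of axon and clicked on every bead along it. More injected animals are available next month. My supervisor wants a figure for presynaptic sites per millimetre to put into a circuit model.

I could divide clicks, N, by length, L, this afternoon. But what is a click? YFP fills cytoplasm, so it marks a wide place in the axon. A mitochondrion can make one of those without any synapse, and a synapse on a narrow stretch gets no click. Recounting would repeat the bias, and keeping only big beads would not guarantee synapses.

So I need two more numbers: p, the share of beads that are synaptic, and s, the share of presynaptic sites that the clicks catch. The model needs p × N / (s × L).

Can I borrow p? The provisional 0.63 is for confocal counts of motor and secondary somatosensory corticocortical axons in fixed mouse layer 1. I can't claim a close match, and it would leave s unknown. Findings also vary between labs, and whether that reflects pathway or technique is untested. I should check ours in next month's animals.

First I'll image axons together with labelled vessels, then get volume electron microscopy of that same tissue, at least 40–50 µm each way. I'll fit an affine transform to the vessel forks. At an axon's predicted location, I'll follow every axon through a 5 µm box and drop any that wanders over 5 µm from the fluorescent path. About 40 µm should leave one, though bundles will probably need more. Independently marked beads will confirm its identity and help me match its neighbours.

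Then I'll inspect each clicked bead for synaptic specializations to get p, and search the shafts between them to get s. I'll audit the optical tracings too, since they may contain mistakes. My error bars must include both fractions' uncertainty plus resampling across mice.

Until then, my supervisor gets "raw varicosity density" and a sensitivity table, with p of 0.5–0.95 and s of 0.7–1 plainly labelled as assumptions. I have no grounds to expect the errors to cancel.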